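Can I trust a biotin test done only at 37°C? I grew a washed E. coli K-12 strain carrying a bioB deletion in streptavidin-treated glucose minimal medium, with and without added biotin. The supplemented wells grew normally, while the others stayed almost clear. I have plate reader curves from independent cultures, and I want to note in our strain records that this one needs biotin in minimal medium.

**Best answer:** Record the requirement and keep working at 37°C. Extra temperatures matter when a bacterium makes its own vitamin, because a supply may do nothing at the growth optimum yet speed growth in cooler conditions. Reports of that effect are mixed, so you would check it in any such strain by comparing temperatures. Your strain, however, lacks bioB, which encodes biotin synthase. It cannot make biotin and needs a supply at its optimum too. Growth only in the supplemented wells is exactly what you should expect, and your reading stands.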